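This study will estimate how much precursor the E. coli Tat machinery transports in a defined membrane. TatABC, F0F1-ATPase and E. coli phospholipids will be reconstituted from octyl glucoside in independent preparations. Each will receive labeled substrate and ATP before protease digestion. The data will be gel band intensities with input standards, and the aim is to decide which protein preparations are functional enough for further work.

The natural first analysis would measure mature substrate in vesicles containing only those components. It would reject good protein, because such vesicles are essentially inactive without the glycolipid MPIase. Starting from extracts of active membranes does not avoid this.

The primary analysis will therefore use supplemented vesicles. Proteoliposomes will be mixed 4:1 with liposomes holding purified MPIase and diacylglycerol, for 5% of each relative to final phospholipid. Three freeze, thaw and sonication cycles will precede extrusion at 0.4 µm. Fusion with diacylglycerol alone, which does not restore activity, will provide a negative control.

Because signal peptides can remain attached after transport, the outcome will be calculated as follows:

Percent transport = 100 × (protected precursor + protected mature substrate − no-TatABC background) / input.

Twin-lysine substrate and protonophore reactions will test dependence on the signal and on energy. Digestion with detergent will confirm that protection requires a sealed membrane. The benchmark will be the low activity of inverted membrane vesicles. A preparation will be accepted if, with MPIase added, it approaches that benchmark and clearly exceeds its negative controls.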